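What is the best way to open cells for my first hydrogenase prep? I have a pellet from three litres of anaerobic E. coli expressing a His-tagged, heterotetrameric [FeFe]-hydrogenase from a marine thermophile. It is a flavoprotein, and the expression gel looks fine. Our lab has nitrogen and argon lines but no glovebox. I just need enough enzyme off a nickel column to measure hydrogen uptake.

Use a sonicator, keep the sample below 10 °C, and put 1 mM DTT and 2 mM FMN in the buffer. Cocktails like B-PER can cost you nearly all the activity even though protein still elutes, so assay activity per milligram. Don't pick detergent out of fear of air, because nitrogen-saturated buffers plus argon flushing can be sufficient. The evidence is limited to one complex, but you can check yours by lysing half a pellet each way with identical additives. Some hydrogenases reportedly last longer with fresh dithionite, so test with and without it once you know your resin copes.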